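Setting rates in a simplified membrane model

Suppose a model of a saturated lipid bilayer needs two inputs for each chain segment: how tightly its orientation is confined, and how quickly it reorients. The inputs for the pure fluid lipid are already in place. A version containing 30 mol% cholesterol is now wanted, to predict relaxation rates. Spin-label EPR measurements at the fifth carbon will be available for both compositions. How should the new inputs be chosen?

The usual approach multiplies the segment's time by the probe's slowdown, which can build in slowing that the lipid's own fitted time lacks. In simulated fluid DPPC, probe and host agree closely in order. However, cholesterol slows the probe about twofold and barely changes the host's effective time. No fixed conversion repairs this, because the probe is roughly three to five times slower than the host without cholesterol and six to ten times slower with it. This picture comes from one force field and results vary among laboratories, so check the bilayer being modelled.

1. Simulate both labelled compositions in atomic detail at the target temperature.
2. Define unit axes u from the cross products of the nitroxide's N–C bonds and the host's carbon-5 C–H bonds.
3. Calculate C(t) = ⟨P2(u(0)·u(t))⟩ out to its plateau.
4. Fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S².
5. Take S as the confinement and wτ1 + (1 − w)τ2 as the time, estimating errors from independent runs.

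Where the probe's and host's factors differ beyond error, give the model the host's values.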